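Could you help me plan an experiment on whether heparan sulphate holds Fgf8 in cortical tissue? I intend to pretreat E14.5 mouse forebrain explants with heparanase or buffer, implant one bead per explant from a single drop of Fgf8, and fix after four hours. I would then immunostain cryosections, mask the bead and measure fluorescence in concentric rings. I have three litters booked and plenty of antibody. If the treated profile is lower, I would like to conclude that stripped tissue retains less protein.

Add earlier fixations and measure the beads themselves, because sharing a drop only makes them equal at the start. In heparanase-pretreated embryonic mouse forebrain, expect an Fgf8 bead to lose about half its signal by four hours while control beads hold steady. Your endpoint would compare different tissues around different sources, and the mask would hide that.

1. Spread each litter across both treatments and three fixation times: one, two and four hours. Use separate explants for each time, and process the two groups in parallel.
2. Keep both early times, even if tissue is short. The treated profile lies above control at one hour and below it at two, although the beads still match. Either time alone would miss the reversal.
3. Stain the sections together and image them at one exposure that leaves the beads unsaturated. Clipped pixels can make unequal beads look alike.
4. Before masking, measure a thin band at each bead's outer edge and subtract background.
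5. Compare those values between groups at each time. A difference beyond the scatter between explants means that the sources are no longer equal.
6. Now mask the beads and plot your ring measurements against distance. Attribute a difference to the tissue only at times when the bead signals match, which you should expect at one and two hours.
7. At four hours, expect a barely detectable treated gradient. Report the bead depletion beside it, and state that source and tissue effects cannot be separated there. Good early samples do not repair that comparison.

Your idea that stripped tissue fails to retain Fgf8 may be right. Because the profile drops below control before the bead measurably weakens, the bead is unlikely to explain the whole loss. Divide the litters across all three times, and build your argument about the tissue on the early profiles.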